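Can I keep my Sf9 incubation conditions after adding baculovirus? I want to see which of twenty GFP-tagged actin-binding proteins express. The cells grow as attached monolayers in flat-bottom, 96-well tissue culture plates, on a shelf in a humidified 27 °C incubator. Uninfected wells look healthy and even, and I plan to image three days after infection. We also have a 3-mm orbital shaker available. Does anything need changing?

You can leave the plates on the shelf. Shaking speed becomes critical in suspension cultures in 2-mL round-well, U-bottom blocks, where Sf9 enlarge after infection and drop out at speeds that suited them before. Those cultures need roughly 1,200 rpm on a 3-mm orbit. Your cells are attached under a shallow layer of medium and are meant to be on the bottom, so faster sinking has no bearing on them. Infect as you normally would, include uninfected wells for background fluorescence, and image on day three.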